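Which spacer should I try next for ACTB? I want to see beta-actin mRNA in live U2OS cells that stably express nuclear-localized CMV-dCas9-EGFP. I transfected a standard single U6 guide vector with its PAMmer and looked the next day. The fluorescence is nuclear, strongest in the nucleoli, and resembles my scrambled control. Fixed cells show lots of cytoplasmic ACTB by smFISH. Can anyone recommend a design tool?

Keep your spacer for now and make more of the guide. A lone U6 cassette can fall so far behind CMV-driven dCas9 that even ACTB stays invisible. Empty dCas9 settles in nucleoli, which fits your description, and a new spacer in that vector would face the same shortage.

1. Clone six complete cassettes into one plasmid. Each needs a U6 promoter, your spacer, a scaffold and a Pol III terminator. Don't count on an improved scaffold to replace the extra copies. Include CMV-mCherry with a polyadenylation signal to identify transfected cells.

2. Because repeats are awkward to synthesize, connect them by Gibson assembly through unique linkers. Grow the construct in a recombination-deficient strain and check that all six survived. Make a three-copy version and keep your current single.

3. Reduce the protein if you can. Your CMV line is usable with the array, but Tet-On gives a darker background. Try 1 µg/mL doxycycline 12 hours before transfection, adjusting until cells without guide have visible nuclei and dark cytoplasm.

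4. Transfect the array with the PAMmer and wait about 24 hours. Leaving out the PAMmer gives only partial relocation.

5. For roughly 100 mCherry-positive cells per condition, compute (cytoplasmic mean − background)/(nuclear mean − background). Look for a ratio that climbs with copy number and exceeds that of a non-targeting array of equal length. Nucleoli should fade too.

6. Confirm overlap with smFISH, check that a PAM-proximal mismatch weakens labeling, and make sure ACTB RNA and protein levels hold steady. Distal mismatches may be tolerated, so they make poor controls.

Six is not an established optimum, and the shortage is inferred from where dCas9 sits. Some expression setups manage with one cassette, so let your own series decide. Should you later tackle a rare transcript, use nuclear-localized inducible dCas9-24×SunTag and nuclear scFv-sfGFP at three sites, with two cassettes and a PAMmer per site.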